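When does a blank mean that nothing is there?

One RNA sequencing method captures only ends bearing a single phosphate. In a Bacillus mutant, cuts that leave hydroxyl ends give almost no signal at the true site. A peak appears two nucleotides away, where trimming has created a capturable end.

The plant stain phloroglucinol responds chiefly to one building block of lignin. Mutant anthers can barely take up colour while lignin's own fluorescence persists, probably because the polymer's makeup has changed. Each method mistakes an unrecognised form for an absence.

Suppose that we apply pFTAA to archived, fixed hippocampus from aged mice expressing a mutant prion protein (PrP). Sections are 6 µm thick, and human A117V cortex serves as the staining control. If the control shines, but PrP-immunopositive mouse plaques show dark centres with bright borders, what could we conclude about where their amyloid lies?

Here too, one selective probe is judging an unfamiliar form, which it may be unable to see.

| Detector | Possibly unseen | Tempting error |
|---|---|---|
| End capture | Hydroxyl end | The cut lies downstream |
| Phloroglucinol | Altered lignin | Lignin is gone |
| pFTAA | Mouse core amyloid | Only borders are amyloid |

We could thus both underestimate and misplace the amyloid. Unlike the trimmed RNA, though, the border may be a different molecule, so it needs identifying.

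A dark centre does not establish a nonamyloid deposit. In human F198S cerebellum, oligothiophenes that label A117V plaques can miss true cores and illuminate their surroundings, probably amyloid-β (Aβ). Whether these mice behave similarly needs testing. Stain adjacent sections with thioflavin S and a mid-region PrP antibody, and double-label the borders for Aβ. Count thioflavin-positive, PrP-positive centres as amyloid, whatever pFTAA shows.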